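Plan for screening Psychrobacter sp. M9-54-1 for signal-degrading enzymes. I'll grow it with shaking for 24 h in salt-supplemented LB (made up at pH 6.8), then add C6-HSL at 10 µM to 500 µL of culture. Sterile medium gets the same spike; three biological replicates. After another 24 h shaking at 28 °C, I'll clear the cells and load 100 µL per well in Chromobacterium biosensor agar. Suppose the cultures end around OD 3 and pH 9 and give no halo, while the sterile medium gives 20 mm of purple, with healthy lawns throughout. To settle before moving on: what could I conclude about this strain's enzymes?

The final pH of 9 is the important number. The lactone ring of an AHL opens spontaneously in alkali, and the open form does not activate the Chromobacterium sensor. Cultures in LB turn alkaline as they consume amino acids and release ammonia, so this one may already be well above neutral when the signal goes in.

Is that enough to erase the halo? Yes. At pH 9 and 28 °C, C6-HSL should have a half-life of roughly an hour or so, perhaps a few, and 24 h would leave little or none. The sterile medium stays near pH 6.8, where the signal lasts far longer, so it does not control for this. Healthy lawns argue against killing of the sensor, but say nothing about how the signal disappeared.

I could conclude only that active C6-HSL was lost in the cultures. A strain with no degrading enzyme could give the same result in all three replicates. This strain may still have one, but the screen would not show it.

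Changes before moving on:

1. Buffer the medium near pH 6.5 to 7, for example with 50 to 100 mM MOPS, or use washed cells in buffer. Measure pH at the spike and at the end.
2. Run sterile medium adjusted to pH 9, to measure chemical loss directly.
3. Compare live and heat-killed cells at the same neutral pH, sampling at several times.
4. Acidify some of each supernatant to about pH 2 overnight to reclose the ring, then neutralize just before assay. Recovery indicates ring opening, but both alkali and a lactonase cause that, so it points to a lactonase only if the incubation stayed neutral. Failure to recover would suggest an acylase or another modification.

Heat-sensitive loss of signal at verified neutral pH would justify calling the activity enzymatic.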